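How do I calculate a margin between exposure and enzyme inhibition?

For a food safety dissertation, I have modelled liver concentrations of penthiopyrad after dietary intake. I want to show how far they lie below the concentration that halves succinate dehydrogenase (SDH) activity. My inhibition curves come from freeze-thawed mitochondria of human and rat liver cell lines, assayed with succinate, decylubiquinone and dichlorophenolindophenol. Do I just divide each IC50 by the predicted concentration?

Best answer: Curves like yours come from a contest between penthiopyrad and decylubiquinone for one pocket, so they can overstate your margin by an uncertain amount. Replace them with succinate:cytochrome c reductase titrations, read at 550 nm in cyanide-treated mitochondria without extra quinone. Start both species at comparable SDH activity, because that also affects IC50. Next, substitute 20 mM glycerol-3-phosphate, which reaches complex III through the membrane's own quinone independently of SDH. Much weaker inhibition on that substrate identifies SDH as the target. Then divide, presenting the ratio as specific to this assay rather than as proof of safety.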